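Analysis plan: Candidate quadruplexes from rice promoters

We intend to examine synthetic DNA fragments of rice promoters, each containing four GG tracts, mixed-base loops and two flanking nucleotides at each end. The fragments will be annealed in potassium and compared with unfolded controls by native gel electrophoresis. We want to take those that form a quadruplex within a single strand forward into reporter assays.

No fragment will be rejected merely for running at or just behind its unfolded control. Among two-tetrad DNAs with thymidine loops and no flanks, some monomer-formers migrate there, together with multimers, on cold potassium gels. Whether mixed loops and flanking bases allow the same behavior is unsettled, so the criteria from that simpler system will be our starting point, checked against concentration dependence.

For each slow fragment, we will record imino NMR spectra before and after transfer into D2O. Several peaks above 12.0 ppm and immediate, complete exchange will provisionally indicate a monomer. Peaks mainly below 11.7 ppm, with several lasting overnight, will provisionally indicate a multimer.

The check will be to reduce DNA and potassium tenfold in separate samples, which should raise the share of any monomer peaks in a mixture. We will also look for hysteresis at 295 nm and 0.2°C per minute at the gel sample's concentrations, since multimers seen by NMR may be scarce there.

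Fragments with monomer-like peaks and reversible melting that is independent of DNA concentration will advance, even if their bands are slow.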